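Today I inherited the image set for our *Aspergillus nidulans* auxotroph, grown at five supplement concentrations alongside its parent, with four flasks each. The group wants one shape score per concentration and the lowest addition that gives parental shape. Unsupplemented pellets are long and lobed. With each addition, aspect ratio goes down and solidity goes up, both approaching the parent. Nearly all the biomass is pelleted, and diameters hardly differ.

Will morphology number do? It goes roughly as (solidity/aspect ratio)^1.5, so I would distrust it if uneven regrowth of surface hyphae were dragging solidity down while the pellets rounded up. Here solidity rises as aspect ratio falls. Both changes push the score upwards, and nothing cancels.

I will therefore use it as usual. I'll take one mean per flask, compare each concentration with its parent control, and recommend the lowest one that reaches the parental range, showing the uncertainty between flasks.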